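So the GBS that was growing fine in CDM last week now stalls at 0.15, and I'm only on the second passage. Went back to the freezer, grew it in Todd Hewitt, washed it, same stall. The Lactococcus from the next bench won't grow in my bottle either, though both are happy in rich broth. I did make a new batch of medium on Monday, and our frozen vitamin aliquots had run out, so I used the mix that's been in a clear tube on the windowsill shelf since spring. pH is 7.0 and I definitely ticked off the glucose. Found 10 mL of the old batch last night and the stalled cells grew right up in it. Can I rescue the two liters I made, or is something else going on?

You can probably rescue it with fresh vitamins. Months of daylight destroy riboflavin and damage folate and B6, so the windowsill mix is the likely culprit. Recovery in the old batch shows that your cells are fine, and nutrients carried over with the inoculum would explain the growth to 0.15.

Make a fresh mix and test it before treating the whole batch. Inoculate washed cells into 5 mL each of the new medium alone, new medium with fresh vitamins at the normal concentration, and old medium if any remains. If the supplemented tube grows overnight, add a full dose of filter-sterilized vitamins to the two liters. Doubling up on those that survived is harmless.

If it still stalls, suspect something omitted or degraded in Monday's preparation. Keep the fresh vitamins in and add fresh cysteine, the amino acid mix, bases, or magnesium and trace metals to separate tubes. If none restores growth, remake the medium from fresh stocks, since a weighing error or inhibitory products from the old mix are not worth chasing for two liters.

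Throw out the windowsill tube, freeze the new mix in foil-wrapped single-use aliquots at −20 °C, and keep the medium dark at 4 °C. Restart experiments from the freezer stock so that you are not carrying starved cells forward.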